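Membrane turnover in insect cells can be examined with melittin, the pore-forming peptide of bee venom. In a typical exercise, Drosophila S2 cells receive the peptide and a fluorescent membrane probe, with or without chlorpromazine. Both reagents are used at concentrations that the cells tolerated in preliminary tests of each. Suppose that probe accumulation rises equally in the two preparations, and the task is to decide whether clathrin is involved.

Ruling out clathrin now could mistake injury for inhibitor-resistant endocytosis. A drug and a pore former that are harmless separately may damage membranes together, obscuring inhibition. This is not established for insect cells, so test it directly. Measure the propidium iodide-positive fraction during uptake with neither reagent, each alone, and both. Then repeat with progressively less melittin. Judge inhibition only where uptake remains stimulated, fewer than about 5% of cells stain, and the drug contributes no extra damage. If no such concentration exists, choose another inhibitor.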